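## Labeled nanocrystals dried from water shift between fluorescence and TEM

Labeled nanocrystals deposited from water and imaged wet by fluorescence move when the grid is dried for transmission electron microscopy (TEM). They also tend to clump, so your fluorescence map no longer tells you which crystal gave which signal. Drying the grid first, to attach the crystals, sharply reduces their fluorescence. Depositing them in 1% gelatin lets you find the same crystals in both microscopes.

This happens with sulfated bacterial cellulose nanocrystals labeled with a GFP-fused carbohydrate-binding module. Watch for it whenever you plan to match individual, loosely deposited particles and the grid dries between images.

The likely explanation is that drying shifts weakly attached crystals, while gelatin keeps them apart and holds them still. Alternatively, protein-coated crystals may simply stick poorly to certain grids. Why the fluorescence drops on drying is unknown.

## Deposit the crystals in gelatin

Use this preparation, which gives less clumping than drying from water:

1. Mix labeled crystals at 0.002 mg/mL with 2% food-grade gelatin, 1:1 by mass.
2. Hold at 45 °C for 15 minutes, then cool to room temperature.

The following routine works for matching crystals, though it is not known to be better than other ways of anchoring them:

3. Put 5 µL on a finder grid, let it settle for 2 minutes, and blot.
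4. Map fluorescent spots within the grid openings, since the bars give background signal.
5. Let the grid dry and find those spots by TEM.

During fluorescence imaging, the crystals are bright and the gelatin adds no noticeable signal. The gelatin does not hide them in TEM, and some spots can be matched to apparently single crystals.

## Other particles, labels and grids

Drying does not always cause heavy clumping. The same sulfated crystals form only small aggregates when unlabeled and negatively stained, so sizing them by TEM needs no gelatin.

The problem and the remedy may extend to other nanocrystals, labels and grid surfaces, so check before trusting that your particles stay put. Prepare identical finder grids with and without 1% gelatin, warming both mixtures alike. Map about 20 fluorescent spots on each, dry the grids, and count how many you find in place and unclumped by TEM.

For GFP-labeled bacterial cellulose nanocrystals, start with gelatin. For other samples, adopt it if it gives more matches with adequate contrast.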